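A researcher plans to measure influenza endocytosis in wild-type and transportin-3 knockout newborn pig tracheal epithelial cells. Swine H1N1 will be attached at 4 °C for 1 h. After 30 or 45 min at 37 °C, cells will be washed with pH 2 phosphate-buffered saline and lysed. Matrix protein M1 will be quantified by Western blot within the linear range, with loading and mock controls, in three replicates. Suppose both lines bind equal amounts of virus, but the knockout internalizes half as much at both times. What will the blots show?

The obvious reading is that the knockout lanes will contain about half as much M1 as the wild-type lanes. M1 is abundant in incoming virions, and the acid wash is there to remove particles still on the surface, so the remaining signal should track internalized virus.

That could be undone if much of the surface virus survived the wash. Both lines bind equal amounts, so with no stripping their bands would look alike. However, the wash would have to fail badly to hide a twofold difference. As a rough illustration, if wild-type cells internalize 50% of the bound virus and knockout cells 25%, leaving a tenth of the surface virus behind gives signals of 55 and 32.5. The ratio moves only from 0.5 to about 0.6, and a pH 2 wash is a harsh treatment suited to this purpose. Newly made M1 will not fill the gap either, because it is a late protein and little is synthesized within 45 minutes. Extensive degradation of incoming M1 is also unlikely that early.

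The straightforward reading therefore holds. Mock lanes will have no M1 band, loading controls will match, and the infected lanes will probably be somewhat stronger at 45 minutes than at 30. At both times, normalized M1 in the knockout will be roughly half the wild-type level.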